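When you test systemic antibiotics against biofilm on catheter pieces under mouse skin, the usual intact tubes may make an active drug look ineffective. Vancomycin can fail against Staphylococcus aureus in intact pieces yet lower counts on pieces split lengthwise, although it is not established that splitting makes the difference.

One possible explanation is that host tissue and immune cells plug the lumen and, with no blood flowing through it, little drug gets in. The contrast could instead reflect variation between runs, which occurs even with split pieces.

Intact pieces remain right for studying biofilm formation alone, for asking whether a drug clears a closed device, or when your drug already clearly works on them. Otherwise, whatever your drug, bacterium or rodent, compare both forms in a pilot. Here is one way to do it.

1. Cut 0.5 or 1 cm pieces from one batch and split half lengthwise before inoculation, opening every channel.
2. Coat them overnight in fetal bovine serum, incubate with 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate spares to confirm even adhesion.
3. Implant both forms in separate pockets of each animal, placing split pieces lumen down against the tissue.
4. Once untreated counts plateau, around day 3 for S. aureus in dexamethasone-treated Balb/c mice, give separate groups vehicle, your test drug or a reference drug expected to work. One reference regimen is intraperitoneal vancomycin at 55 mg/kg twice daily for five days.
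5. At removal, record plugging and orientation. For each form, average log10 CFU within each animal, then subtract the treated group mean from the vehicle group mean.

Use several animals per group and repeat the pilot. Use a single-species infection as your reference. On split pieces in these mice, vancomycin reduces S. aureus USA300 growing alone but has no effect when Candida albicans is also present.

Judge each drug separately. If neither form responds, check dose, susceptibility and biofilm tolerance. If both respond similarly, keep intact pieces. If split pieces respond clearly better, use them and report activity against tissue-exposed biofilm, noting that lower vehicle counts on split pieces could mean an easier infection that flatters the drug.

Before you call a drug ineffective on intact pieces, test it side by side on pieces split lengthwise and implanted lumen down.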